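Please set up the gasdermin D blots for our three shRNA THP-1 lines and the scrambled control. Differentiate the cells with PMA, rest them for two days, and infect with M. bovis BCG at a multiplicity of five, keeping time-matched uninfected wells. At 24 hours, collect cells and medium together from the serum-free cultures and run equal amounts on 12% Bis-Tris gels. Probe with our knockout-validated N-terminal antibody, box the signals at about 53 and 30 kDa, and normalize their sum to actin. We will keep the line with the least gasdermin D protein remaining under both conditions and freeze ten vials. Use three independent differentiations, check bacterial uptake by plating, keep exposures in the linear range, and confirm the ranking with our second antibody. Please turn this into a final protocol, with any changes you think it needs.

What I need from these blots is a ranking of three lines, so a flaw matters mainly if it could change their order. Infection could move gasdermin D from the full-length band into the 30 kDa fragment or release it from dying cells, but summing both bands and collecting the medium covers that. BCG lacks ESX-1, so I expect modest cleavage, and a faint fragment would not mean the experiment had failed.

Apoptotic caspases can also cut gasdermin D near its N-terminus, producing pieces outside my two boxes. That could exaggerate knockdown in infected wells, and I am unsure how much will occur by 24 hours. However, the winner must also be lowest in uninfected wells, where this processing should be slight, so it is unlikely to select the wrong line. The same comparison protects me against unequal transfer of the two bands. Plating will reveal differences in uptake, serum-free medium avoids an albumin overload, and knockout validation plus the second antibody makes a misidentified band improbable. None of this justifies extra work.

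I will run the protocol as proposed. In each of three independent differentiations, I will treat all four lines with PMA, rest them for two days, and infect with BCG at a multiplicity of five in serum-free medium, keeping time-matched uninfected wells and checking uptake by plating. At 24 hours, I will collect cells and medium together, run equal amounts on 12% Bis-Tris gels, and probe with the N-terminal antibody. Using exposures in the linear range, I will sum the 53 and 30 kDa signals, normalize to actin, and compare each line with the scrambled control under the same condition. Once the second antibody confirms the ranking, I will keep the line with the least protein under both conditions and freeze ten vials.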